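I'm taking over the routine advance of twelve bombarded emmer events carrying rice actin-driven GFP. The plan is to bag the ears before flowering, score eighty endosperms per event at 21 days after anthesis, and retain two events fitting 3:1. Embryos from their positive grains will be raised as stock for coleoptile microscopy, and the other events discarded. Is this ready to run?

Stray pollen could distort the ratios, but bagging takes care of that.

What bothers me is that we discard material before ever looking at the tissue we need. Inheriting a gene and expressing it are separate matters, and the second can vary within a seed. Our endosperm counts could lead us to keep two events with poor seedling expression and throw away ten better ones.

With this construct in emmer, endosperm overpredicts expressing seedlings by around 10%, constitutive promoter notwithstanding. A few events light up in endosperm alone, and about one in five that fit 3:1 there disagree in embryos. Silencing and triploid dosage are only candidate explanations.

So it isn't ready. Before discarding anything, I'll plate the embryos from the scored grains of every event, dark grains too, in a grid that preserves their identity. After a few days I'll class each grain as positive in both tissues, endosperm only, embryo only or neither, and test the ratios separately for each tissue. I'll retain several events that agree grain by grain, pot only seedlings with fluorescent coleoptiles, and look again next generation.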